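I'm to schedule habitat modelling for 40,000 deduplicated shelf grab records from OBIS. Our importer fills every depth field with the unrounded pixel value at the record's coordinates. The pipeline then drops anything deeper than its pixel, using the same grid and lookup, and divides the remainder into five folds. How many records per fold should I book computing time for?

Duplicates could inflate my estimate, but they are already gone. These records do sit exactly on a rejection threshold, where any disagreement between two measurements can be fatal. Such disagreement is probably why pixel filtering can cost shelf compilations half of their depth-bearing records. It doesn't always, so with field-reported depths I'd measure the loss, separately from a coarse contour check.

Here, though, there is no second measurement to disagree. Each depth is a copy of the number it will be tested against, so the difference is zero and nothing can be deeper. Passing says nothing about accuracy, but it does settle the workload. I'll leave the pipeline alone and book five folds of 8,000 records.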